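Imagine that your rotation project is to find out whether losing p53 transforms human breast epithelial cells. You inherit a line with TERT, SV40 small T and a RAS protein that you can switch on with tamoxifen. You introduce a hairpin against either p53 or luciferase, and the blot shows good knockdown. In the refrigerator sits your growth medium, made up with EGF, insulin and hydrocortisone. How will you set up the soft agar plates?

Most of you would use that medium throughout, but constant supplements can let even p53-intact cells form colonies, concealing what the knockdown does. Instead, wash the cells and leave all three supplements out of both agar layers and the overlay for three days, with RAS on. Then resume complete feeds with inducer, and count around week three. Deprivation seems to engage p53, so controls falter while knockdown cells grow. This rests on one cell system, so run both schedules, and describe any difference as p53 dependence after transient deprivation.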